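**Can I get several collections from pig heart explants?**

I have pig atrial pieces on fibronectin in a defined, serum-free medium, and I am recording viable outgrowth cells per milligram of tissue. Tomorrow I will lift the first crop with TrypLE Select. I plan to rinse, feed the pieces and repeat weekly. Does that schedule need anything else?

**Best answer:** Yes, it needs fresh fibronectin after every collection. Rinse away the enzyme, cover the dish and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then replace it with medium.

Even brief TrypLE exposure probably strips the coating, and your medium may not replace it. Later crops can then collapse because cells leave the tissue but cannot grip the plastic. Rinsing does not fix that.

The evidence is thin and may not carry over to pigs, so compare second harvests from recoated and simply refed dishes.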